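Who ends up in the unlabelled pile? In developing mouse cortex, neurons that project to lower brain regions are identified by injecting tracer there, and the remainder are assigned to another class. Small injections miss the earliest-born group, which gets misfiled and can reverse the apparent birth order.

Soon after a heart attack, most activated fibroblasts in a mouse heart fail to light up an activation reporter, probably because it lags, and are sorted as resting cells. Both methods let a missed cell count as a different kind of cell.

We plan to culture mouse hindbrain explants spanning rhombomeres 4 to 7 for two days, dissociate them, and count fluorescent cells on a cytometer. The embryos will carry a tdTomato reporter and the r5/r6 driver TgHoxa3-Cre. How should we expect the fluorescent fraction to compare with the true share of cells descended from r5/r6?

Here too a class is equated with whatever a tool marks, so any subgroup beyond its reach will swell the other class. The driver acts as the tracer, and the dark events are the sorted "resting" cells. Expect an underestimate, though its size in explants must be measured. Unlike a slow reporter, a regional gap gives no reason to wait.

The particular gap is caudal r6. TgHoxa3-Cre covers r5 and rostral r6 only, while MafB-Cre includes all of r6. Cross each, and the r3/r5 driver Egr2-Cre, to the same reporter. Before dissociating, section matched explants and measure how far each domain extends behind the Egr2-Cre r5 stripe. Once its coverage is confirmed, count with MafB-Cre, excluding microglia and checking for late Cre expression in neurons.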